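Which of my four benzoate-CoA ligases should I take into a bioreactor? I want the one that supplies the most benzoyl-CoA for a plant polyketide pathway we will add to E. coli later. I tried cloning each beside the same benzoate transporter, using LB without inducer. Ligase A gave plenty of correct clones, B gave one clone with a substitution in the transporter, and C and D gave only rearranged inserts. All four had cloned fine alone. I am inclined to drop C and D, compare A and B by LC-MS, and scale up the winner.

Rebuild all four with a benzoyl-CoA-consuming enzyme on the same plasmid, and rank them only after that. Your present shortlist may have selected for poor function.

Even uninduced cells make some transporter and ligase, and yeast extract can provide traces of substrate. E. coli has no pathway for benzoyl-CoA, so a good pair could exhaust free CoA before a colony appears. A might have cloned because it is weak, and B because its transporter is damaged. C and D could be your best enzymes.

1. Look for every construct, including stepping-stone plasmids, in which import and activation occur with nothing to regenerate CoA. Growth on unsupplemented LB counts as possible exposure.

2. Use one consumer for all candidates. Your polyketide synthase is the natural option if it accepts benzoyl-CoA and otherwise needs only host metabolites such as malonyl-CoA. Enzymes that yield an easily hydrolyzed thioester can also work. Speed is a minor concern during cloning, when there is only a background flux to clear.

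3. Place that gene in the shared backbone, then insert each transporter and ligase pair. A second copy on your later pathway plasmid should be acceptable.

4. Spend your sequencing budget on these larger constructs and abandon the search for rare intact C and D pairs. Defined medium or a tighter promoter might help, but both are unproven.

5. Establish that every finalist still activates and imports benzoate. Run a thioester formation assay, and compare growth with a no-transporter control at several benzoate concentrations, plus and minus inducer. Greater inhibition with the transporter indicates uptake.

Now compare polyketide output under matched conditions and choose your reactor strain. If outputs tie, the synthase may be limiting.

CoA trapping is a likely explanation backed only by qualitative cloning evidence. Better recovery of the original C and D designs on defined medium than on LB would strengthen it in your case.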